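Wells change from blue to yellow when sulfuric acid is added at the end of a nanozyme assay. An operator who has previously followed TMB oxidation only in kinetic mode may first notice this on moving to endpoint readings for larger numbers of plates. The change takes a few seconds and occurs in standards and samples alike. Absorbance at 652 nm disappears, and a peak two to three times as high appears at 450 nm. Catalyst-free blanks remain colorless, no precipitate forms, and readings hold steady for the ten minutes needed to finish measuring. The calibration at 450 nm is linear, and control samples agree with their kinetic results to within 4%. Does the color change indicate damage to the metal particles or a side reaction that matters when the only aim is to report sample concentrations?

No. This is the normal response of oxidized TMB to an acid stop, exactly as in an ELISA, and the concentrations can be reported from the 450 nm calibration.

The blue product is a complex of partly oxidized TMB. Strong acid converts it to the yellow diimine form, which absorbs more strongly, so the loss of the 652 nm peak and the two- to threefold gain are both expected. The change says nothing about the condition of the particles, and any effect of acid on them is irrelevant once they have done their job. Colorless blanks, stable readings, a linear calibration and agreement within 4% show that the endpoint method is working.

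For larger runs, add acid in the same order and at the same pace as the substrate, include standards on each plate, and read within the ten minutes already verified. If the stronger signal takes a sample beyond the calibrated range, dilute it and assay it again.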